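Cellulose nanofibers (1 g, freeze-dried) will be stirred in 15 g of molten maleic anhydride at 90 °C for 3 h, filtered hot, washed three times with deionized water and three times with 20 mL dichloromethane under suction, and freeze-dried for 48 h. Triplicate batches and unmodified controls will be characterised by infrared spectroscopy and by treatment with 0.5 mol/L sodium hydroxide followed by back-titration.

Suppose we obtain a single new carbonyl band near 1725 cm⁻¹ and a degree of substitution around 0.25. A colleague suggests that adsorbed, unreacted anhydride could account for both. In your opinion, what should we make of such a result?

I would take the result as good evidence of covalent esterification, with about one maleate group for every four glucose units. Adsorbed anhydride is not a credible explanation after this workup.

Consider how much would have to remain. A degree of substitution of 0.25 corresponds to roughly 0.15 g of anhydride per gram of cellulose, far more than a trace. Maleic anhydride hydrolyses within minutes in water, and the resulting maleic acid dissolves at hundreds of grams per litre. Three water washes should remove it readily, and any surviving anhydride is soluble in the dichloromethane that follows. Cellulose has no sites that would bind so much of either compound through all six washes.

The spectrum agrees. Intact cyclic anhydride gives a pair of carbonyl bands near 1780 and 1850 cm⁻¹, which would be conspicuous at that loading. A single band near 1725 cm⁻¹ fits the overlapping ester and carboxylic acid absorptions of the maleate half-ester. Free maleic acid absorbs nearby, but it is precisely what the water removes. Ring opening by cellulose hydroxyls is also the expected reaction during three hours in the melt.

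The product can be reported as cellulose maleate with a degree of substitution of about 0.25, calculated with the unmodified blank subtracted and two equivalents of hydroxide per saponified half-ester, together with the spread across the three batches. The planned washing is adequate.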